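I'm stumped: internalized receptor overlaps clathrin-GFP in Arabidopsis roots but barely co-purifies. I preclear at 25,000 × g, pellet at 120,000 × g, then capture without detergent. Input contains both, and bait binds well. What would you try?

My best bet is that the receptor is in compartments that you discard in the preclear, so try capturing from the 25,000 × g pellet. Plant vesicles shed clathrin gradually and much of the intracellular signal in roots is at the TGN/early endosome, so overlap needn't mean the receptor is in small, free coated vesicles. Assuming clathrin-GFP is your bait, I'd work through these:

1. The preclear removes the relevant membranes. A 25,000 × g spin can pellet a good share of the TGN. Preclear at 5,000 to 10,000 × g for 10 minutes, then collect the 25,000 and 120,000 × g pellets, resuspend without detergent and capture from each separately. Blot equal proportions of each pellet and supernatant for receptor, clathrin and a TGN marker such as VHA-a1 or SYP61 to track losses. Choose the fraction by its eluate, though, since an input can contain both proteins on different vesicles.

2. The coats come off, so you capture mostly empty clathrin. Tris and alkaline pH both favour disassembly. Try 100 mM MES at pH 6.5, 0.5 mM MgCl2, 1 mM EGTA and protease inhibitors, working quickly with fresh, cold tissue.

3. Pelleting damages or aggregates the vesicles. Collect them on a dense sucrose cushion, or capture directly from the low-speed supernatant, although free clathrin will then compete. Use nonporous magnetic beads, since agarose pores admit free bait but exclude most vesicles.

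4. The receptor only passes briefly through coated vesicles. If uptake is inducible, sample at about 2, 5, 15 and 30 minutes.

The slower pellet may not be best for every cargo, so for the next attempt, capture from both pellets of one homogenate made in MES buffer. Compare total receptor recovered and receptor per captured bait. Include a free GFP line and probe the eluates for an adaptor subunit and the TGN marker. Clathrin alone suggests free coat protein, whereas adaptors and membrane marker without receptor suggest that capture works and the receptor is mostly elsewhere.

If recovery stays poor, capture through a cytosolic tag on the receptor, or crosslink with 1 to 2 mM DSP for 30 minutes in HEPES at pH 7.5 before a detergent co-IP.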